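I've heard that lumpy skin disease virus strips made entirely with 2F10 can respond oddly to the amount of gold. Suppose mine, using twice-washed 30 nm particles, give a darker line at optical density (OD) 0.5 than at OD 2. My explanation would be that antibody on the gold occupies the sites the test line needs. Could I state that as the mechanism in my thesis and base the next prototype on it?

You can offer it as the likely explanation, but you can't state it as the mechanism. The behavior itself is established: these strips lose intensity with more conjugate and with more antibody on each particle. Masking by gold-bound detector remains unproven. Free antibody, either left after washing or shed later, could block the same sites, and your readings wouldn't separate the two.

Report the decline, say that it may reflect epitope masking, and add that laboratories get different results for unknown reasons. Single-clone foot-and-mouth disease virus strips also decline, whereas those using one Salmonella clone improve. Map your own response with 0.5–2 times the minimum stabilizing loading against OD 0.5–8, holding volume steady and including blanks. Leave detection limits out unless you measure them by serial dilution.

Your prototype needn't wait for the mechanism. Capturing at a different epitope with 2C6 gives about three times the best signal from 2F10 alone. Stripe 2C6, load 2F10 on 32 nm particles at 20 µg per mL of OD 1 gold, and titrate around OD 3 with blanks.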